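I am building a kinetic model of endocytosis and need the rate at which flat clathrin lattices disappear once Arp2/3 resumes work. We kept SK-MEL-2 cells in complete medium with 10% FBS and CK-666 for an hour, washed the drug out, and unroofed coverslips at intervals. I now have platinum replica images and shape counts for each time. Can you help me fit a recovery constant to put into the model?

A washout curve arises because lattices accumulate in one state during inhibition and redistribute when it ends. Its meaning therefore depends on Arp2/3 being blocked at time zero. In 2–10% serum, much branched actin survives CK-666, so your curve probably starts from a partial block. A direct fit would understate the recovery and could give a poorly determined rate.

First score the fraction of lattices touching branched actin in your time-zero images. If branches are common, collect a new series.

1. Move attached cells into DMEM with 0.1% FBS for about 18 hours.
2. Incubate for 4 hours at 37°C, without added CO₂, in L-15 with 0.1% FBS and 200 µM CK-666. Use 4 µL of 100 mM stock per 2 mL.
3. Prepare identically starved controls with 0.2% DMSO, plus a group kept in 10% FBS. Starvation itself favors flat lattices.
4. Take time-zero samples without any warm rinse. Switch the remaining drug and vehicle coverslips into warm L-15 with 10% FBS and sample every 30 seconds. Shapes can approach normal within two minutes.
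5. Plunge each coverslip into ice-cold 100 mM PIPES-KOH, pH 6.9, with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Sonicate for one second and fix at once in 2% glutaraldehyde.
6. Score branches in every group. At time zero, most treated lattices should lack them and controls should retain them. Unbranched filaments will remain. Support for this regimen is qualitative, so rely on this check.
7. Subtract the vehicle group's flat fraction from the treated group's at each time, since the wash also restores serum. If the difference decays roughly exponentially, fit D(t) = D(0)exp(−kt).

Treat k as an apparent rate that includes actin regrowth. If cells detach, drop the overnight step and try 100 µM for 4 hours in 0.1% FBS. If they cannot tolerate low serum at all, keep the serum and label k as recovery from partial inhibition.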